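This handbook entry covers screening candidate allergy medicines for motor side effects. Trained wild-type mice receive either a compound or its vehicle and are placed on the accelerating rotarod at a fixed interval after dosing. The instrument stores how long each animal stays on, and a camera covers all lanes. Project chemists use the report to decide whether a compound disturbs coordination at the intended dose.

1. Log the first full passive rotation, but continue until the fall or cutoff. Stopping early can conceal a drug's effect on holding on.
2. Count rotations, because clinging lengthens fall latency without showing better coordination.
3. Divide each trial at its first rotation, treating rotation-free trials as entirely walking. Compare both portions with vehicle, since their differences add up to the overall effect.
4. Report where time was lost, because the meanings differ. Shortened walking fits incoordination, whereas a later loss with fewer rotations suggests reduced grip or motivation.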